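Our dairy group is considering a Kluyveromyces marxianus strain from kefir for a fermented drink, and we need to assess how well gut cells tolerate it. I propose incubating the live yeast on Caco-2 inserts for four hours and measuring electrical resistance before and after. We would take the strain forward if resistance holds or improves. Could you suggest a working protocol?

Resistance readings come from passing a small current across everything on the insert, so they report how easily ions cross the whole layer. Live Saccharomyces cerevisiae, Nakaseomyces glabratus and Candida albicans all raise that reading on Caco-2 for about six hours, even when high-dose C. albicans is breaking junctions. Your species is outside that set, but I would plan for the same behavior and use resistance only to qualify inserts beforehand.

Set up low and high doses of your strain, a harmless S. cerevisiae comparison and yeast-free controls. Add 1 mg/mL Lucifer Yellow apically, then monitor basal fluorescence (excitation 425 nm, emission 540 nm) from the start for at least seven hours. Divide the treated gain by the control gain and multiply by 100. Reliably exceeding 100 indicates leakage.

Junction injury precedes a measurable leak, so stain companion inserts for ZO-1 at two hours. Measure cell death too, as it also admits dye. Take the strain forward if ZO-1, late flux and survival are all as good as in the controls.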